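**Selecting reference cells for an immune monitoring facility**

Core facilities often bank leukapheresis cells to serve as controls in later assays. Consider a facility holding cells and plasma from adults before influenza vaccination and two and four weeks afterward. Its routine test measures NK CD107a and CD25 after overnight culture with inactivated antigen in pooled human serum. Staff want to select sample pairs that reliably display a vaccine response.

The routine test may reject useful pairs. Anti-influenza IgG in the pool already supports both markers, so they differ little between visits. CD25 also relies on type I interferon, with no detectable contribution from IL-2. The key change is to judge cellular responses by IFN-γ, which requires IL-2 and persists without IgG, and to test plasma separately.

1. Batch-test one AB serum lot. Pass a portion over protein G Sepharose, sterile-filter it, and confirm by ELISA that influenza-specific IgG has dropped by roughly 95–98%.
2. Make matched media with 10% intact or depleted serum.
3. Thaw all of a donor's visits together and rest them for 4–6 hours without cytokines. Include week two, since enhancement fades by week twelve.
4. Culture 200,000 cells per well for 18 hours in each medium, with and without antigen. Include anti-CD107a from the outset, and add monensin and brefeldin A at hour 15. For weak responses, add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.
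5. Subtract the matched control from each percentage positive. Intact minus depleted estimates the IgG contribution. Post-vaccination minus baseline, in one medium, estimates the cellular change.
6. Stratify by cytomegalovirus serostatus and CD57. Seropositive donors gain little antigen-induced IFN-γ, so include 5 ng/ml IL-12 plus 50 ng/ml IL-18 to detect their enhancement.
7. Confirm that depletion reduces CD107a and CD25 while sparing IFN-γ, and that anti-IL-2 reduces IFN-γ against an isotype control.
8. Select antibody controls by measuring CD107a on baseline cells with paired donor plasmas, leaving IgG intact and separating vaccine types. Begin with two-week plasma, split antigen and six hours, then try four-week plasma, whole inactivated virus or 18 hours. Increases can follow intramuscular vaccination but are not expected after intranasal vaccination.

Expect only about half of donors to gain IFN-γ. Depletion has not been shown to reveal hidden vaccine effects on CD107a or CD25. The cellular evidence is limited to naturally exposed adults given unadjuvanted vaccines, and laboratories disagree even on the direction of the plasma effect, so validate each pair in your own assay.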